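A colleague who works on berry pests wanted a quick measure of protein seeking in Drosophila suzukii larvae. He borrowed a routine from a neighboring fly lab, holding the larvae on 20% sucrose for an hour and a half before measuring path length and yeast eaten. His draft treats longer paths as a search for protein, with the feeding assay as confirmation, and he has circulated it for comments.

The sucrose concentration, nearly 0.6 M, stands out. In D. melanogaster, this treatment makes larvae drink about twice as much, and water without protein returns their crawling to normal. Yeast feeding therefore cannot confirm what lengthens the paths.

Whether D. suzukii responds likewise needs checking. He should measure drinking, give treated larvae 15 minutes on water, and compare their paths with those of fed larvae and larvae remaining on sugar, keeping rinses short. Recovery would implicate thirst. The feeding claim requires a separate test, using complete food with equal sucrose added.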